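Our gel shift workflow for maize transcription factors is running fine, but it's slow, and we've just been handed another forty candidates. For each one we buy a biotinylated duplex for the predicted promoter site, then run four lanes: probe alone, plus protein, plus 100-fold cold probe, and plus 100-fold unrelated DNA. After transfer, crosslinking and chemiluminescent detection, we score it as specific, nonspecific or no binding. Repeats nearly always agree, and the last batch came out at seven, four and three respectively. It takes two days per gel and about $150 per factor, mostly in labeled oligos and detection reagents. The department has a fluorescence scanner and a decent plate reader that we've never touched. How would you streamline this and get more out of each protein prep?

I'd move the screen to fluorescence anisotropy in the plate reader, provided it has polarization optics, and keep gels for ambiguous cases. You would get binding curves in an afternoon.

To cut oligo costs, buy one fluorescein-labeled universal oligo and anneal it to a complementary tail on each unlabeled site duplex. That should bring DNA costs down to roughly $20 to $30 per factor. Check that the tail carries no likely binding site.

In black, low-binding 384-well plates, use 20 µl of your usual buffer with 0.01% Tween-20 and 2 to 5 nM probe. Run twelve twofold protein dilutions from about 1 µM, reading after 30 minutes. Duplicate curves use only about 4 µg of a 50 kDa protein. Then, at 60 to 80% saturation, titrate unlabeled wild-type, motif-mutant and scrambled competitors. This gives you affinity and a measure of specificity, and the mutant shows whether the predicted motif is responsible.

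If the reader lacks polarization, or your preps are crude, use the same probes in gel shifts and scan the wet gel directly. That takes about two hours, with no transfer or detection reagents. Choose Cy5 if the scanner supports it, for lower background.

Before starting the forty, rerun a few specific and nonbinding factors to confirm that the calls agree. Treat the four "nonspecific" ones as undetermined, since at 100-fold excess even DNA that binds tenfold more weakly can remove about 90% of a shift. Compare their affinities directly for the duplex, each strand alone and scrambled controls, as competition can't reveal a preferred strand you haven't offered. Save leftover protein for DAP-seq on the most interesting factors.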